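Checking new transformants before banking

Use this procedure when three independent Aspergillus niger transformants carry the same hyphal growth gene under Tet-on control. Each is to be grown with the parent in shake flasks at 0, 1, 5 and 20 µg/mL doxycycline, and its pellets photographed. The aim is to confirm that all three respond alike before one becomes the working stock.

1. Plot each transformant's diameter, area, aspect ratio and solidity against the parent's, dose by dose. Matching morphology numbers cannot establish agreement, because one such mutant partly recovers in flasks at a constant score, its declining solidity cancelling its improved aspect ratio. A responder and a nonresponder could therefore match.

2. Wherever solidity and aspect ratio both drop, view coded images before marking a clone defective, since the ragged edge may be outgrowth.

3. Bank a representative when the separate curves agree within the variation between replicate flasks.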